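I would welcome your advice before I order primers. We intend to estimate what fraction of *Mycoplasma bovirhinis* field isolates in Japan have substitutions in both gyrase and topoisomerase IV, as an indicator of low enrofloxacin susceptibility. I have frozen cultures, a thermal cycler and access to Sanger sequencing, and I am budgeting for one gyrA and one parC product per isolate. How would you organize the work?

Budget for a third product, from parC′. Most Japanese field isolates have this divergent homolog, usually in addition to ordinary parC, and it is often the only place where Ser80 is changed. Your parC trace would look clean and wild type in those isolates, because it reports only the gene that amplified. Expect the added reaction to roughly double your estimate.

Clone the isolates first, so that a mixture of single mutants cannot pass for a double mutant, and extract DNA in log phase. Run gyrA, parC and parC′ in separate tubes with specific primers. Use PG43T as the parC control, HAZ2616 as the parC′ control and water as the blank. Purify the products and sequence them with the amplification primers.

Read GyrA position 83 and position 80 of both homologs, in *E. coli* numbering. A GyrA change alone goes with lower MICs, so leave those isolates out of the numerator. Count every isolate with a GyrA Ser83 change and a Ser80 change in either ParC or ParC′, and divide by the number typed.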